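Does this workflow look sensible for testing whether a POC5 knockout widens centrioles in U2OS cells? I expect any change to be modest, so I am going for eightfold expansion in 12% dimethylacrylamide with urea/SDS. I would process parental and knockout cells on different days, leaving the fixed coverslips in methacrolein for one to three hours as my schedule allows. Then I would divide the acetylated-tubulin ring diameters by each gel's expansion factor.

The size of an expanded centriole depends on its time in methacrolein. For some cultured human cells in your gel and buffer, it is greatest at 7–10 minutes, down about 15% by 20 minutes, and down a third by 3 hours. The gel still swells, so its factor gives no warning. Your schedule risks undersizing both lines, and unequal times could hide or imitate widening.

Anchor in 0.1% (v/v) methacrolein at 37 °C as a closely timed step ahead of gelation. For true diameters, also replace urea/SDS, which leaves a shortfall of just over a tenth even then. Use 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8 for 1.5 hours at 85 °C.

Verify the scale in the parental line, since the knockout's width is your unknown. About 20 distal rings seen end-on should average near 193 nm after division. If they don't, troubleshoot the denaturation and the gel mix. Then run both lines on the same day, with 8 minutes of anchoring each.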